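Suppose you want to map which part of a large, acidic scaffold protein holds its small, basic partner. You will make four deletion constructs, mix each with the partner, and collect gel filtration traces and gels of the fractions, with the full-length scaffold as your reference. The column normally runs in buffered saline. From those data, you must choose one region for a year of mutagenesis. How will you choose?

First make sure your reference can show binding, because saline could make every construct look inactive. Adenovirus hexon and lactoferrin, a charge-driven pair, hold at 5 mM NaCl but largely separate at 10 mM. Your proteins may differ, so compare 5 mM with saline, including each protein alone and checking for precipitation. Score co-elution on gels, since a vanished basic partner may simply be stuck to resin. Confirm low-salt binding without a column, remembering that it proves neither specificity nor relevance in cells. Then choose your region using a buffer where the full-length complex survives.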